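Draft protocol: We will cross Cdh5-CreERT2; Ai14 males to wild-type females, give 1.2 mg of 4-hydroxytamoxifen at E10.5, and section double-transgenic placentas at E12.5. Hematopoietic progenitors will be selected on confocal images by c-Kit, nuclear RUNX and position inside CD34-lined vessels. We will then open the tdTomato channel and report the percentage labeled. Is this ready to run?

Comments: Labeled maternal blood is no concern, because the dams carry neither transgene.

More relevant is the use of a supposedly specific label among unfamiliar neighbors, which inflates counts whenever the label decides who gets counted. Besides endothelium and progenitors, this pulse marks sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably through their own Cdh5 expression, while sparing MCT4-positive layer II. Red signal will therefore border maternal blood spaces.

Your cells, however, are chosen before tdTomato is seen. Giant cells express c-Kit, but lie outside fetal vessels, so they enter neither numerator nor denominator. Run it as written:

1. Select the intravascular cells with c-Kit and nuclear RUNX.
2. Score each for tdTomato.
3. Divide labeled cells by all selected cells, expecting about 70%.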